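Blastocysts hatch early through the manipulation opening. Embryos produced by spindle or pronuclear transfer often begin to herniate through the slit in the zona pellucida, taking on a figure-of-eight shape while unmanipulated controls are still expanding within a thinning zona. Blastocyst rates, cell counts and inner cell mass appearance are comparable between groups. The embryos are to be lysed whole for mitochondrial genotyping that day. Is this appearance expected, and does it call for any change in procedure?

Yes, this is expected, and the transfer procedure needs no change. An intact zona stretches and thins as the blastocyst expands. Once it has a slit, the trophectoderm pushes through the opening instead, so the zona stays thick and the embryo forms a figure of eight, just as after assisted hatching or biopsy. Comparable blastocyst rates, cell counts and inner cell masses indicate normal development, and herniation does not alter the mitochondrial genotype of an embryo lysed whole.

At collection, use a pipette wide enough for both lobes, around 200 to 300 µm, so that the neck does not shear. Exposed trophectoderm is sticky, so wash in PBS containing about 0.1% PVA or PVP, transfer in a microlitre or less, and check that the embryo has left the pipette. If one comes apart, put both pieces in the same tube.

If you normally remove the zona with acid Tyrode's, continue to do so for all groups. When comparing their development, use cavitation or cell number, because early hatching through a slit does not mean that an embryo is more advanced.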